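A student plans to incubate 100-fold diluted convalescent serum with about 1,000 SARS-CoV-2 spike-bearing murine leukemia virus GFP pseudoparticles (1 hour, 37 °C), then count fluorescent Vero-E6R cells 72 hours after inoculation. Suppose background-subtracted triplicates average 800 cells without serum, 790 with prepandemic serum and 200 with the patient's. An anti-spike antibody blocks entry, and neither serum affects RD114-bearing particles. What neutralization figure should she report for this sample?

A pseudoparticle spends its first hour at 37 °C surrounded by diluted serum. Antibodies bind its spikes over minutes, while some particles lose infectivity simply from warmth. That decay also occurs in the control tubes, so it largely cancels. On transfer to the cells, a particle with enough functional spikes engages ACE2, fuses and delivers its genome. Over the next three days, that genome integrates and produces GFP. The particle cannot spread, so the count reflects the original entry events, with any increase from cell division shared across conditions.

The particle could be disabled by something other than spike antibodies, such as complement attacking its membrane, or it could meet cells harmed by serum. Either effect would need to remove a substantial share of infections to matter. Prepandemic serum changes the count by only about 1%, and the patient's serum leaves RD114 particles unaffected, which argues strongly against both. Blocking by the anti-spike antibody confirms that entry depends on spike.

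The particle also differs from authentic SARS-CoV-2 in spike density and assembly, so it might need a different amount of antibody to stop it. This can shift absolute titers, but the main neutralizing antibodies block the same receptor binding and fusion steps in both, and the two assays generally rank sera similarly. The difference would matter for claiming an exact live-virus titer, but it does not undermine the measured inhibition of these particles. With 200 of 800 infections remaining, the reading is also well clear of both background and complete inhibition.

The calculation is therefore 100 × (1 − 200/800), and she should report 75% neutralization of spike pseudoparticles at a 1:100 serum dilution. Using prepandemic serum as the reference gives essentially the same figure, 74.7%. A 50% neutralizing dilution probably lies beyond 1:100, but assigning one would require a dilution series.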